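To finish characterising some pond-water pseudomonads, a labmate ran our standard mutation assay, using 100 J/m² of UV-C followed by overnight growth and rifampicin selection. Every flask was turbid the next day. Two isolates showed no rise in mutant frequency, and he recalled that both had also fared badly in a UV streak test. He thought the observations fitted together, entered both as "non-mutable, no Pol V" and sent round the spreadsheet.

The streak test is a reason to doubt those entries. Pseudomonads can be UV-sensitive despite having several Pol V operons, and such strains may reveal strong mutagenesis only at low doses. Heavy killing probably removes the mutants. Turbid flasks offer no reassurance, because a few survivors can repopulate them.

He should mark both entries inconclusive and expose portions of independent mid-exponential cultures to 0, 2, 5, 10, 20 and 100 J/m², alongside strains known to have and lack Pol V. Medium, density and depth must match. Survival needs measuring directly after exposure in that liquid, as agar results may not carry over. After dark overnight growth, he should compute induction = median irradiated frequency / median unirradiated frequency, where frequency means resistant cells per viable cell. A rank test corrected across doses completes the comparison.

Support for this range is limited, so he should extend it downward if the bottom dose is still very lethal or induces most. Even a positive would need genetic follow-up before being credited to Pol V.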